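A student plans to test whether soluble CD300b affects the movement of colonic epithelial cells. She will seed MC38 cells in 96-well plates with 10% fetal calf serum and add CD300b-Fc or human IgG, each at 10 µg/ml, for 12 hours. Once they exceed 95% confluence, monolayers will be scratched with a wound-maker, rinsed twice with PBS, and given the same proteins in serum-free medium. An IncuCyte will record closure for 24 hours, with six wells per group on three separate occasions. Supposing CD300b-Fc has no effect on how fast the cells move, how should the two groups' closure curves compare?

Scratch closure reflects both movement and cell division, so equal speeds give equal curves only if the contribution from division is also similar. MC38 cells grow quickly, and serum withdrawal will not stop them immediately. Division common to both groups cancels, however, and only an effect of CD300b-Fc on growth would separate them. The 12-hour pretreatment offers the best opportunity for that, but both groups are scratched at near confluence, which limits differences in starting density. Afterwards, crowding and lack of serum restrain growth. As a rough illustration, if division supplied a fifth of the closure and treatment changed it by a quarter, closure would change by only about 5% of its value. A clear separation would need a strong effect on growth or survival, and nothing given suggests one.

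The proteins also differ in more than the CD300b domain. A recombinant fusion and purified IgG can carry different buffers, preservatives or endotoxin, and equal masses are not exactly equal molar amounts. These differences would matter if one stock were toxic or appreciably contaminated, but ordinary culture-grade preparations diluted to 10 µg/ml are unlikely to shift closure. IgG reasonably controls for the Fc portion and the added protein, and these epithelial tumour cells are not expected to respond strongly through Fc receptors. Scratching, rinsing and serum withdrawal are shared, while relative wound density allows for small differences in the starting wound.

The two closure curves should therefore essentially overlap, with similar slopes and similar closure at 24 hours, apart from ordinary variation between wells and runs. Both may slow or remain incomplete in serum-free medium, but they should do so together.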